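An organoid biologist would expect a cAMP-making enzyme to affect ciliary signaling only when placed in cilia. With prolonged light activation, however, the cytosolic version also suppresses excess ventral progenitors in mutant forebrain organoids. Continuous production possibly overruns the boundary between compartments.

A virologist comparing hepatitis B core proteins can lose a distinction as well. Adding much polymerase plasmid tends to retain core in the cytoplasm, perhaps within packaging complexes, so that mutants which otherwise enter nuclei look nearer to normal.

The shared pattern is that heavy supply can hide a real difference, though the mechanisms need not match.

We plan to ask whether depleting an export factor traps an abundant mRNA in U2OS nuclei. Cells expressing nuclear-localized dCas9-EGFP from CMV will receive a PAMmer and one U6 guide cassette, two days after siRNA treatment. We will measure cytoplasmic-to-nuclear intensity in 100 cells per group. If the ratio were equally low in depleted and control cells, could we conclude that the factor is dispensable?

Match the parts before answering.

| Case | Supplied heavily | Difference obscured |
|---|---|---|
| Organoids | cAMP | Ciliary versus cytosolic action |
| Core imaging | Polymerase | Mutant versus wild type |
| Export assay | dCas9 | Blocked versus normal export |

Only guide-loaded dCas9 follows the transcript. If most is unloaded, as is probable here, fluorescence stays nuclear whatever the mRNA does. The assay would understate any defect, and a necessary factor could be dismissed.

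No conclusion is safe until control cells show labeling, which one cassette in a CMV line can fail to provide. Whereas the other cases call for cutting supply, this one also needs more guide. Place three to six complete U6 cassettes on one plasmid and, where possible, limit dCas9 with Tet-On. Confirm that undepleted cells exceed a copy-matched non-targeting control and that the signal colocalizes with smFISH, then repeat the depletion.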